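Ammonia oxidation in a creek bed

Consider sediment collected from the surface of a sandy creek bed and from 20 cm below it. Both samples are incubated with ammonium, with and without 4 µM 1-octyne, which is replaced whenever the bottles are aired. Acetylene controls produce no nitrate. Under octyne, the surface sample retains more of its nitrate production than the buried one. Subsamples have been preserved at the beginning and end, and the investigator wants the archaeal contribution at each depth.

First measure whether bacterial amoA genes increased under octyne. Growth accompanying nitrate production indicates that bacteria escaped inhibition, which can happen despite replenishment and can imitate a depth trend. Without growth, and with archaea unaffected, the octyne-to-control ratio equals a + f(1 − a), where a is the archaeal share and f the surviving fraction of bacterial activity. The ratio therefore only caps a. If bacteria grew, estimate f separately for each depth by fitting a growth model to nitrate and gene counts from all treatments. Until then, report "octyne-resistant nitrification," possibly including bacteria.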